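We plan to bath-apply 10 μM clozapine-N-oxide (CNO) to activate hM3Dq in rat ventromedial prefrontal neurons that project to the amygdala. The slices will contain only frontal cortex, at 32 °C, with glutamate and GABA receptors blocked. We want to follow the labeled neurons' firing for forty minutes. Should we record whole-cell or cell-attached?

Conversion of CNO to clozapine is the familiar worry, but bath application bypasses the animal's metabolism.

I also looked at where your receptor must act, since what excites one part of a neuron needn't stimulate another. On these neurons' amygdala terminals, hM3Dq can cut evoked transmission by about a third, for unknown reasons. Results differ between labs, so anyone relying on terminal activation should measure its direction.

That problem needs a working synapse between the receptor and the readout. Your slices have no amygdala, local transmission is blocked, and you are counting spikes at the cell body, where hM3Dq is excitatory.

Go ahead with cell-attached recording, which avoids washing out the intracellular messengers over forty minutes. Take a stable baseline, add CNO, and compare firing rates.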